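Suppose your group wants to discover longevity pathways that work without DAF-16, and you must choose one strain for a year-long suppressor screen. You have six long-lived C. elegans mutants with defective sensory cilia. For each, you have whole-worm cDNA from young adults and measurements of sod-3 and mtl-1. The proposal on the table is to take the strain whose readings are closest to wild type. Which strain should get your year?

That rule could have you spend the year rediscovering daf-16. Young daf-10 adults leave both reporters uninduced, yet their longevity largely requires it. What mainly changes is that DAF-16-repressed genes go down. So add dod-24, dod-17 and C32H11.4, and average −ΔΔCt separately for repressed and induced targets. These markers have other regulators and may not transfer between mutants, so check whether any drop shrinks in a daf-16 null background. Then let survival decide, and choose a mutation that still extends life when daf-16 is gone.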